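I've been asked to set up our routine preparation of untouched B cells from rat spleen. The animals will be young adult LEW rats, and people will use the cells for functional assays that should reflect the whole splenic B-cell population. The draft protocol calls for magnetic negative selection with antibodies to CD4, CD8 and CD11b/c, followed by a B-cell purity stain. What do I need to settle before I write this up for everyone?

The item that matters most is the anti-CD4. In these rats it binds most marginal zone (MZ) B cells, and nearly half of them stain as strongly as CD4 T cells. The same cells are negative in C57BL/6 mice, which makes the cocktail look harmless. Loss on a magnet is an inference from the staining, but I should expect it. A purity stain would never warn me, because a tube of follicular cells is still a pure tube of B cells.

I will work through it in this order.

1. I'll stain unseparated splenocytes for CD4, CD45RA, HIS57 and TCR, include an isotype control and exclude doublets. My MZ gate will be CD45RA-positive and HIS57-positive. High CD1d alone won't do, since macrophages and dendritic cells are just as bright.
2. I'll compare CD4 on that gate with the isotype and with the TCR-positive cells. If the MZ cells stain, anti-CD4 comes out of the cocktail. If only the T cells stain, I'll repeat with OX-35, unless that was already my clone. A negative result with OX-35 would mean that CD4 removal is probably safe for our material. If I can't run the stain, I'll treat the cells as positive.
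3. My first replacement to try will be CD3 or TCR for the T cells, with CD11b/c retained for the myeloid cells.
4. I'll count the input and the output, and stain a sample of each. The absolute number in a subset is the total live count multiplied by that subset's fraction of live cells.
5. I'll calculate recovery as output number divided by input number, once for MZ cells and once for follicular cells. An MZ value well below the follicular value means that the preparation is losing them selectively.

The protocol I circulate will use a cocktail that recovers both subsets comparably, and its record sheet will ask for both recoveries beside the purity.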